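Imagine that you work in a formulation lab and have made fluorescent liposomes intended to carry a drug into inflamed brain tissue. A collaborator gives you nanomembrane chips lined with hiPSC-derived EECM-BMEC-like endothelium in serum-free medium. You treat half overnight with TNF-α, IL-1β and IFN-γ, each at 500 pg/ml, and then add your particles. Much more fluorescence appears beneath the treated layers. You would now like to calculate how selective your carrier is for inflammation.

Before you divide one signal by the other, ask whether the cells are still there. Half a nanogram per milliliter sounds gentle if you trained on other endothelia. Yet this mixture can remove these cells at a tenth of that concentration. Around 25 pg/ml each, most barriers already fail, and around 10 is enough for activation. Any liposome looks selective when the treated chip has holes in it.

So go back and build upward through 0, 1, 10, 25, 50 and 100 pg/ml, keeping the medium, exposure time and dosing side unchanged. Put the living cultures under phase contrast and look across the whole membrane for gaps. Coverage comes first because every later number depends on it. Follow with lucifer yellow to reveal leaks you cannot see, then ICAM-1 and nuclear counts against same-day controls.

Now retest your particles where the endothelium is activated and continuous, probably near 10 pg/ml. We know that window from only one cell line on one platform, which is why you run the series yourselves.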